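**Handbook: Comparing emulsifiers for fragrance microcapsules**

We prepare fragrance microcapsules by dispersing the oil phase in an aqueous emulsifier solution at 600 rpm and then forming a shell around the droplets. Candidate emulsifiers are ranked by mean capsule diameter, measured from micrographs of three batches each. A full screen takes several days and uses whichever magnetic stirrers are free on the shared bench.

1. Reserve one stirrer for the entire screen, because models at identical settings can give diameters about a third apart.
2. If you need two, run every emulsifier on both and fit log(batch mean diameter) = emulsifier + stirrer + interaction. This separates recipe from instrument.
3. Do so even when repeats agree or speed scaling suggests little risk. Repeats share their stirrer's bias, and dials do not measure agitation.
4. Rank emulsifiers within each stirrer. Evidence on the bias is sparse, so only your own batches can establish its size.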